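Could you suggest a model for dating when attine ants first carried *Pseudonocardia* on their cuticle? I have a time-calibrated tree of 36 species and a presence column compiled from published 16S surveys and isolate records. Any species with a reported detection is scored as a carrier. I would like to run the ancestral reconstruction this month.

A published detection may reflect bacteria acquired in captivity or living in the gut, and either can push your origin too early. Recode before choosing a model.

Trace each record's tissue, captivity and colony replication. Score presence for consistently positive field cuticles, and absence for adequately sampled negative ones, even where captive ants are positive. Species with only captive or whole-ant records become unknown. Strain retention in captive *Acromyrmex* does not validate other genera, and a 97% 16S match cannot distinguish gut from cuticular populations. Reconstruct under both codings and report how far the date moves.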